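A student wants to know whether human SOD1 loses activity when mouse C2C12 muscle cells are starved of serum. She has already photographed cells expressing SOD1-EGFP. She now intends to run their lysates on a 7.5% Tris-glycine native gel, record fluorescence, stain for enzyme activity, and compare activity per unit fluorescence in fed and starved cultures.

**1. What would distort her comparison?**
The cells' own SOD1 travels too near SOD1-EGFP on this gel, adding activity without fluorescence and inflating the ratio.

**2. What should she change?**
She should express SOD1-tdTomato and divide its background-subtracted clearing by its fluorescence, leaving out the mouse band. EGFP still suits photographs and denaturing immunoblots.

**3. How can she tell that the change worked?**
Untransfected and inactive-fusion lanes should show no clearing at the fusion positions. She needs this check because the tag recommendation rests on qualitative evidence from one cell line.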